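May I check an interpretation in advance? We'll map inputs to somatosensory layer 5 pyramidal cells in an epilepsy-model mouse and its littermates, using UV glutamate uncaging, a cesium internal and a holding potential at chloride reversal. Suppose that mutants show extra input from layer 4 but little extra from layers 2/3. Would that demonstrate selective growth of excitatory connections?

Not by itself. You're stimulating a pathway together with something that can shut it down first. Weakening that restraint enlarges the response without adding connections, especially where the restraint was greatest.

Parvalbumin (PV) interneurons fire early after a flash and probably stop excitatory neighbors from spiking, which your clamp cannot undo. This hides proportionally more input from layer 4, so impaired PV cells could imitate selective growth.

Uncover that input by briefly silencing PV cells in both genotypes, since GABA-A blockers would cause epileptiform activity. Cross in PV-Cre and inject Cre-dependent halorhodopsin virus 2–4 weeks before recording. Map each cell with and without 593 nm light, from 7 ms before until 60 ms after each flash, confirming equally effective silencing. If PV inhibition explains the gap, it should close. If it remains, compare presynaptic spike counts under that light before claiming stronger connections.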